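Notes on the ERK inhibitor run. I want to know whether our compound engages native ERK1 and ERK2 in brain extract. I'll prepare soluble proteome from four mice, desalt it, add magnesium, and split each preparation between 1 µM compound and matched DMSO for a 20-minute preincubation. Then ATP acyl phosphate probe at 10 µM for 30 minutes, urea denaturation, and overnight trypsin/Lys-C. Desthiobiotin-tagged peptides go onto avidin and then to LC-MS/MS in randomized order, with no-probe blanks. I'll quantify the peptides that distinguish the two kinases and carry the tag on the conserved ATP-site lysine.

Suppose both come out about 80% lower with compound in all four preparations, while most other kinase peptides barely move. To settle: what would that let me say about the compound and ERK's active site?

The probe's ATP portion binds the nucleotide pocket and positions the acyl phosphate beside a conserved lysine, which then takes the desthiobiotin tag. A compound that blocks the pocket lowers the yield of that tagged peptide. Each preparation supplies its own DMSO comparison, so differences in ERK abundance between mice cancel.

Acyl phosphates can also react with lysines by simple collision, so could the signal be unrelated to pocket binding? For that to explain the result, the compound would have to suppress random labelling of ERK while sparing other kinases. At 1 µM it cannot appreciably consume 10 µM probe, and any general loss of reactivity would lower the other kinase peptides too. Stray tags on surface lysines fall outside the measurement, because I am quantifying the ATP-site lysine specifically. Any collision labelling there that the compound cannot block would add a floor to both arms and make the inhibition look smaller. It would not create a selective 80% drop.

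The steady signals from most other kinases also argue against differences in digestion, capture or injection. Agreement across four preparations shows reproducibility, and the distinguishing peptides let me make the claim for each isoform separately. The percentage applies to these assay conditions, since a covalent probe accumulating over 30 minutes can understate the initial occupancy of a reversible inhibitor.

I could therefore say that the compound at 1 µM engages native ERK1 and ERK2 in soluble brain extract, reducing probe labelling of their ATP sites by about 80% while largely sparing most other kinases measured. This is good evidence of active-site engagement, as expected for an inhibitor occupying the ATP pocket.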